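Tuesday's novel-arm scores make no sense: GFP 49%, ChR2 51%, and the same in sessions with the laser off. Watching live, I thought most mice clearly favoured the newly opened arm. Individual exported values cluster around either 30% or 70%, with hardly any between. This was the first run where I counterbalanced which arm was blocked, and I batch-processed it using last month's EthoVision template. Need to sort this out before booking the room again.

The template almost certainly still labels one fixed arm as novel, so novel and familiar are swapped for every mouse that had the other arm blocked. A true 70% then exports as 30%, and the two halves average to 50% regardless of virus or laser. You can probably recover all of Tuesday's data without booking the room.

To confirm it, sort the exported scores by which arm was blocked. Mice with last month's arrangement should sit near 70% and the others near 30%. Then hand-score two low scorers and one high scorer from the videos.

If that matches, and your score is novel time divided by novel plus familiar time, the correct value for the mislabelled trials is 100 minus the exported one. If the denominator includes the start arm or centre, recalculate from the raw arm times. Choose the trials to correct from your run sheet or the sample videos, never from the score itself, because an occasional mouse really does prefer the familiar arm. Entries and latencies need the same swap, and you should keep the original export.

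If the split doesn't follow the blocked arm, check that the videos were matched to the right animals in the trial list. Then overlay the zones and tracks on Tuesday's footage, in case the maze or camera has moved since the template was made. Redrawing the zones will fix that, though you'll need to retrack if the arena outline cut off part of the maze. Blind hand-scoring is the fallback. Should that also show the mice favouring one physical arm whether or not it was novel, you have a real side bias, and I'd look at uneven lighting and odour.

For future runs, name the zones by physical position, enter the blocked arm as an independent variable in the trial list, and calculate preference from that column. Once the scores are corrected, check that the GFP mice prefer the novel arm on both sides before comparing them with ChR2.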